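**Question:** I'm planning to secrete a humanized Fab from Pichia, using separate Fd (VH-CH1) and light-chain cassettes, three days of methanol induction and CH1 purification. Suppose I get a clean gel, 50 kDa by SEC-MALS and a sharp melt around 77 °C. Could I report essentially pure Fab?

**Best answer:** Those tests all measure traits that a close relative could share, and indistinguishable components end up under the expected name. Even a crisp fluorescent DNA band can owe part of its brightness to dye impurities migrating with it. Your equivalent would be two Fd chains joined together, making the Fab yield look too high.

CHO cells secrete such stable, disulfide-linked homodimers when certain humanized heavy chains elude the chaperone BiP, even with light chain available. They would pass every test you list. Whether your yeast does this needs checking, so run non-reduced intact LC-MS against the predicted Fd–light, Fd–Fd and light–light masses. Until then, write "consistent with Fab, Fd homodimer or a mixture."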